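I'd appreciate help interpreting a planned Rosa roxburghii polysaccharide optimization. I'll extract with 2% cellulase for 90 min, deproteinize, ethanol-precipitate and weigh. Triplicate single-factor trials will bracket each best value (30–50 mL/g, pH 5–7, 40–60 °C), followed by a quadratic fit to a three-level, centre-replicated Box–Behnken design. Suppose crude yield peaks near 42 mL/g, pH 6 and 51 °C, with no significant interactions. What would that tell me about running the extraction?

All three best values lie well inside your ranges, so the model is locating a peak within the region you tested. The centre replicates let you check lack of fit against experimental error. A maximum near 51 °C is also reasonable for cellulase, since warming speeds hydrolysis and diffusion until the enzyme begins to inactivate.

Having no significant interactions means that, within these ranges and your precision, the best setting of one factor depends little on the others. The weighed precipitate will include some material besides polysaccharide, but crude yield is your stated response, and every run gets the same deproteinization and precipitation, so the comparison is fair.

Run the extraction at about 42 mL/g, pH 6 and 51 °C, keeping 2% cellulase and 90 min, and use a triplicate there to confirm the predicted yield. You can adjust each factor separately, and because a quadratic is flat near its peak, small departures such as 40 mL/g or 50 °C should cost very little.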